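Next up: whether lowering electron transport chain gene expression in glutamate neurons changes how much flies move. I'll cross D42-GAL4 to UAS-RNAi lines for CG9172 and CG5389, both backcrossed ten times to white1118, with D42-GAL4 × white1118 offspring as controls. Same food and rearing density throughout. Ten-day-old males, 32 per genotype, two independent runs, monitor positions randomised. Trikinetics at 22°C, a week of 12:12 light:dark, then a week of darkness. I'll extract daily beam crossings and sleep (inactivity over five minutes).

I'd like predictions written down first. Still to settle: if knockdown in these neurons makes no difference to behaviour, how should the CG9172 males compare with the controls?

Both groups carry one copy of D42-GAL4 and share age, sex, food and rearing density. Ten backcrosses should remove nearly all of the RNAi stock's background except near the insertion, and randomised positions take care of monitor effects.

The remaining difference is the UAS-RNAi transgene, which the controls lack. Could it change behaviour by itself? The insertion would have to matter in a single copy, or the hairpin would have to leak enough without GAL4 to impair respiration. Most insertional disruptions are recessive, and basal UAS expression is usually far below driven expression, so neither is likely to shift activity appreciably. If a difference did appear, UAS-RNAi × white1118 males would check its source, but I have no reason to predict one.

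If the knockdown has no behavioural effect, CG9172 males should match the controls in daily beam crossings and sleep, within ordinary fly-to-fly variation, in both light:dark and constant darkness. Any small gap should show no consistent pattern across the two runs.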